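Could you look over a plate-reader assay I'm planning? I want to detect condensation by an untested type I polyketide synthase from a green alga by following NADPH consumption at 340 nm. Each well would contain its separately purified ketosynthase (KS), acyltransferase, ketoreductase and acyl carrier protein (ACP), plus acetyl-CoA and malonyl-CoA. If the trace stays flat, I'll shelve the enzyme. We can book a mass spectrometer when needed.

Add matching wells containing *E. coli* ACP before shelving anything. Among isolated domains of duck ApPKS, another polyketide synthase, the bacterial carrier gives condensation product while the native one, despite being loaded, gives none detectably. Your enzyme may or may not follow suit, but if it does, a flat trace would hide a working KS.

1. Use equal concentrations of the two carriers, counting only the phosphopantetheinylated form.
2. Confirm by mass spectrometry that each carries malonyl and that KS acquires acetyl. Otherwise, first try fresh active acyltransferase, or preload apo-ACP with acyl-CoA and Sfp transferase.
3. Include wells without KS and with the KS inhibitor cerulenin, since NADPH also disappears without condensation.
4. Hydrolyze samples with base and confirm 3-hydroxybutyrate by GC-MS, including samples from flat wells, because absorbance can miss low turnover.
5. If both carriers fail, test the ketoreductase on each acetoacetyl-ACP, then suspect the KS fragment and try full-length enzyme.

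Stay with algal ACP if it yields product. If only bacterial ACP does, adopt it once a catalytic cysteine-to-alanine KS mutant eliminates that product.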